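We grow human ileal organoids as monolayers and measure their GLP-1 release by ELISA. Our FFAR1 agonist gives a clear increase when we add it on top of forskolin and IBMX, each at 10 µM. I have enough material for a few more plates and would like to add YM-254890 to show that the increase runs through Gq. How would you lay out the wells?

Your forskolin/IBMX background needs checking first. In mouse GLUTag cells, YM suppresses the secretion this mixture evokes, even at 100 nM and without the receptor under study. If organoids behave similarly, lower GLP-1 could falsely implicate Gq. Whether they do is uncertain, so spend your first plate choosing a stimulus.

Leave out the agonist and test buffer, forskolin/IBMX, 300 nM phorbol 12-myristate 13-acetate (PMA), and 50 mM KCl, each with and without YM. PMA is the leading candidate because it acts downstream of Gq and is spared in GLUTag cells. Pretreat for 15–30 minutes with the lowest YM dose that nearly abolishes agonist-evoked calcium flux, starting around 100 nM.

Keep a stimulus that raises secretion, is spared by YM, and still reveals your agonist's effect. Then run basal, stimulus-only, and stimulus-plus-agonist wells under vehicle and YM, with receptor-deficient controls if available. Within each treatment, calculate 100 × (stimulus plus agonist / stimulus only − 1). A boost that shrinks across independent cultures, while stimulus-only release holds steady, supports Gq involvement.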